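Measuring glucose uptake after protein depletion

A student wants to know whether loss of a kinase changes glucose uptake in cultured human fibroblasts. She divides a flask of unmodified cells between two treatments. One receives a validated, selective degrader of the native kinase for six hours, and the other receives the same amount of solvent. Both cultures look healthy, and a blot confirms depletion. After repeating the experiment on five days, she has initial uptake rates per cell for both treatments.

Divide the degrader rate by the solvent rate for each day, and report the geometric mean of the five ratios with its confidence interval. Such a ratio can mislead in an engineered conditional line, where a tag or regulatory cassette may impair both arms and the shared defect cancels. Those lines need a separate comparison with their parent. These fibroblasts were never engineered, so the solvent arm already measures cells with their native protein at its usual level. The ordinary paired ratio therefore gives the fraction of normal uptake remaining.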